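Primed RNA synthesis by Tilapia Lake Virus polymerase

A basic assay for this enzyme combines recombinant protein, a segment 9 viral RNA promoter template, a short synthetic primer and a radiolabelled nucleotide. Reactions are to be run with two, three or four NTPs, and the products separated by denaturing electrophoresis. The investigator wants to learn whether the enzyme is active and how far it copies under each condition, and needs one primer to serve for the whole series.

The primer should match only the first two template bases, ending in two Cs with the last opposite the active site's +1 position. It seems natural to add a third matching base, an A, for stability. In an uncapped primer, however, that addition reduces product with ATP and UTP and leaves none detectable in mixes that include CTP. An active enzyme could therefore be judged dead.

The template's first two bases lie at −1 and +1, while its third occupies a separate pocket. The probable explanation, still awaiting confirmation, is that the longer primer fits this rigid end poorly and is outcompeted by CTP binding at +1. The failure recurs on gels, but it has not been quantified and is known for only one uncapped pair.

1. Prepare the two-match primer. An uncapped 9-mer works, and capped 11- to 13-mers with the same ending give stronger bands.
2. Assemble enzyme, promoter and primer with ATP and UTP, with those two plus CTP, and with all four NTPs. Use a label that is incorporated in every mix.
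3. Stop the reactions and resolve them on one gel. Expect some read-through and, in the full mix, two long products whose identities remain open.
4. Judge activity from all the extended product in a lane, since a stalled band may disappear merely by lengthening.

The behaviour of other templates and polymerases cannot be assumed from this one, and influenza polymerase accepts capped primers of either overlap equally well. For an unfamiliar enzyme, choose a partial mix that omits the nucleotide pairing at +1 but lets both primers extend and acquire label. Run both overlaps in that mix, with graded additions of the omitted nucleotide, and in the full mix. Either is acceptable if both keep yielding product, while loss of only the three-match product calls for two matches. For the Tilapia Lake Virus assay, use two from the outset.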